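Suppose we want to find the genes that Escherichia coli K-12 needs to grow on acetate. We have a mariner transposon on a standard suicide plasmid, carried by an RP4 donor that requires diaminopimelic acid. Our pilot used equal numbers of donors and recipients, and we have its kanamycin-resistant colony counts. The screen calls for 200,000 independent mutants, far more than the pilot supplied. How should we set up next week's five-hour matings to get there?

Most of you would pile on donors, perhaps ten per recipient. Unfortunately, that can kill the cells you hope to mutate. Natural RP4 makes an entry-exclusion protein in its new host, which discourages further mating. Our suicide plasmid lacks that gene, so donors engage the same cell again and again. The resulting death is called lethal zygosis.

So give the recipient its protection back. Clone the RP4 exclusion gene, trbK, inside the transposon, with a promoter and ribosome-binding site that work in K-12. It has to travel, because a copy left in the donor protects no recipient. Remember that it then stays in your mutants and may affect their fitness.

Next, mate both versions at 1:1 and 10:1, in triplicate, with recipient numbers and time fixed. Plate without diaminopimelic acid to eliminate donors, both with and without kanamycin. Divide total recipients by those in a donor-free control to get survival. If extra donors lower it and trbK restores it, you have your diagnosis. Scale up whichever condition gives the most mutants per mating, and sequence to confirm that they are independent.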